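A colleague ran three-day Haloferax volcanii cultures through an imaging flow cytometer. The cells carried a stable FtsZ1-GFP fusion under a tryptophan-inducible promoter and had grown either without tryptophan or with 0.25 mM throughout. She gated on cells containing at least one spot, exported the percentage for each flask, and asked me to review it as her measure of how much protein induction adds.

Compare spot number, size and background-subtracted brightness, then rerun both cultures 12 and 18 hours after dilution into their respective fresh media. Your gate can score both flasks equally because expression leaks in stationary phase. Yet uninduced cells typically hold several small spots, about ten times dimmer, which clear within roughly 12 hours of regrowth. Even mild continuous induction tends to leave one bright, persistent focus, probably an aggregate. These expectations rest on one fusion without biochemical confirmation, so check them in your own unsaturated images.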